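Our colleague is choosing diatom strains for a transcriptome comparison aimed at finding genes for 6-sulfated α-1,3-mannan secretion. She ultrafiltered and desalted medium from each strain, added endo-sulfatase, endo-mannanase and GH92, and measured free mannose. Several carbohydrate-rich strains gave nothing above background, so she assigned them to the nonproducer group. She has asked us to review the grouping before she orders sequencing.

Sequencing now could compare producers with other producers mislabelled as negatives, making the gene list misleading. Crude concentrates can stop active enzymes entirely, so these strains remain unclassified. She should enrich each medium by anion exchange, locate the mannose-rich fractions by acid hydrolysis, then desalt and digest those. She must also add an exo-acting sulfatase, because her enzymes mostly release mannose-6-sulfate, which her assay misses. The inhibition is only sparsely documented, and she can check for it by spiking mannan into purified sample and buffer. Only negatives with comparable gains belong in the "not detected" group.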